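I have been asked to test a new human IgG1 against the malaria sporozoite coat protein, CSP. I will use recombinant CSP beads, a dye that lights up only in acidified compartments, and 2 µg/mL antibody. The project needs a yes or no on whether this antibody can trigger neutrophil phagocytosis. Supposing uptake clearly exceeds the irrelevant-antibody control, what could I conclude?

Beads merely stuck to cells are the obvious worry, but this dye won't report them.

I am using an isolated protein in place of an intact surface, and interactions often weaken when their supporting structure is lost. A protein fragment purified by unfolding can likewise lose much of one binding contact, possibly because local structure never recovers. Here, beads can greatly understate potency: antibodies inactive on them below 100 ng/mL can drive live sporozoite uptake at 5 ng/mL.

That would mislead me if I were choosing parasite doses or rejecting a negative. But I need only a yes or no, and understated potency cannot undo a positive. I will run the beads at 2 µg/mL as planned and, given that result, report that the antibody can trigger phagocytosis.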